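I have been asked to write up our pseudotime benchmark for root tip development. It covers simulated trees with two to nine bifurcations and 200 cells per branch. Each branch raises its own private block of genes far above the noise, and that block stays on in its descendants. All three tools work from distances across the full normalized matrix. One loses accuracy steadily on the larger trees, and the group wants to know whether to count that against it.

Simulated cells test a tool fairly only when their expression follows the tree in their labels. That can fail when branches take unconstrained directions, as in Splatter's paths mode, where bigger trees increasingly bring unrelated segments together. Here, though, every branch turns on private genes that stay on, so it must move away from the rest of the tree, and there is no projection to fold it back. I can take the scores at face value. I will plot accuracy against bifurcation count and report the decline as that tool's weakness on these trees.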